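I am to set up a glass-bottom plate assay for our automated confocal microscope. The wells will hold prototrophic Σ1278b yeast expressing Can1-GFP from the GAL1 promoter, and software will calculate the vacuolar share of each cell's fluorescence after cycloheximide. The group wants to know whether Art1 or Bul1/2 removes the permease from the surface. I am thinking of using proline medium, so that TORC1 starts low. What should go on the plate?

The medium needs settling before the plate map, because it changes the answer. On ammonium without Can1 substrates, cycloheximide drives Can1 to the vacuole through Bul1/2, and Art1 is dispensable. On proline, the little evidence available suggests that neither is needed. My first idea could therefore give bright vacuoles in every strain and lead me to dismiss Bul1/2. I don't need the low baseline either, since cycloheximide raises the TORC1 readout, Npr1 phosphorylation, on ammonium too.

I will grow wild-type, art1Δ, bul1Δ bul2Δ and triple-mutant cells at 29 °C in minimal medium at pH 6.1, with 10 mM ammonium sulfate and 2–3% galactose. Arginine stays out because it triggers mainly Art1-dependent endocytosis. So do lysine and histidine, which may uncover the site that Art1 recognizes. My construct must encode wild-type Can1, as E184Q uses Art1 even in this medium.

On the day, I will add 3% glucose for one hour to stop new synthesis, then split each culture. One portion gets 50 µg/mL cycloheximide for three hours, one stays untreated, and one gets 5 mM arginine as a positive control. Deleting ART1 should weaken the arginine response greatly without removing it. All three portions go on the plate, and I will compare each treated well with the untreated well of the same strain.

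I also need spare culture for two blots. One will show Can1 ubiquitin conjugates after 30 minutes of cycloheximide. The other will confirm TORC1 stimulation through slower Npr1 migration, which is suppressed by 200 ng/mL rapamycin added 15 minutes after the cycloheximide.

I expect the vacuolar share to rise in wild-type and art1Δ wells, while both strains lacking Bul1/2 keep their surface signal. I will make up the ammonium medium today and put its composition beside the adaptor result in my report.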